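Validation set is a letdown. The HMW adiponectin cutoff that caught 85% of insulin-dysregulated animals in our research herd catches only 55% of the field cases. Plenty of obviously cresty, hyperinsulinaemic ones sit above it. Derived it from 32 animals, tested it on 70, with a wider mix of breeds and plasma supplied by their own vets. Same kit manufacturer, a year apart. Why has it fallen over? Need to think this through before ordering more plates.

Most likely the cutoff was fitted too closely to one small herd, though you need to exclude differences in sample timing and an assay shift. In order of likelihood:

1. The 85% was optimistic and doesn't transfer across breeds. If about half your 32 were dysregulated, its confidence interval runs from roughly 60 to 95%. Hyperinsulinaemic animals can also have normal adiponectin. Bootstrap the cutoff selection and split the misses by breed and body condition.

2. The new lot reads higher. Suspect this if unaffected animals and any shared controls also rose. The fix is to bridge the lots with shared samples.

3. Some vets sent plasma drawn after an in-feed glucose test. This can raise HMW adiponectin by roughly 20 to 50%, lifting cases over a resting cutoff. The rise varies too much to correct for, so get pre-meal plasma or resample. Syrup's effect is uncertain.

4. The case definitions differ. A fed resting insulin, another insulin assay or PPID can select different animals from your herd test. Reclassify both sets by one rule.

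5. Sample handling differs. Check tube type and delays by practice, although degradation would more likely lower readings.

Start with your existing data. Check when both sets were drawn and whether the misses cluster in post-test samples. Compare ROC curves, provided the 70 include unaffected animals. A similar area under the curve with higher specificity suggests a misplaced cutoff, while a much lower area suggests weaker discrimination in the field.

Then spend one plate running about 15 original and 15 field samples together in duplicate. If the originals read higher than before, recalibrate. If they reproduce and timing matches, use adiponectin as a continuous risk marker alongside insulin, and validate any revised cutoff in fresh animals.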